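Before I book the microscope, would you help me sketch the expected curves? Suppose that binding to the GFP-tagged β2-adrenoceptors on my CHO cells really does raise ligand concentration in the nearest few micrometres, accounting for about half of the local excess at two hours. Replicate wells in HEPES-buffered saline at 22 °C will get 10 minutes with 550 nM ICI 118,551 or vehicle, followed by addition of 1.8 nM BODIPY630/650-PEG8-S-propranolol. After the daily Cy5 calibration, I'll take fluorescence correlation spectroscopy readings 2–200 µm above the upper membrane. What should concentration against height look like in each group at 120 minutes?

I'd start with two curves that are highest at 2 µm, fall steeply at first and flatten towards the same bulk value by 200 µm. That should be around 1.8 nM, or a little less if ligand sticks to the wells. Vehicle sits above ICI near the cells.

Could 550 nM ICI lower its curve by changing membrane partitioning instead? It would have to alter the bilayer or fill its nonspecific sites. A 300-fold excess over tracer sounds large, but the relevant comparison is with lipid. Even allowing a few thousandfold enrichment in the membrane, I get roughly one or two drug molecules per thousand lipids, too few to matter. With its roughly nanomolar receptor affinity, though, ICI will block about 99% of specific binding.

So the simple sketch holds. Draw the ICI curve about halfway between vehicle and bulk over the nearest few micrometres, converging with vehicle higher up. If vehicle read 10 nM at 2 µm, for illustration, ICI would read about 6 nM, with the remaining excess being receptor-independent.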